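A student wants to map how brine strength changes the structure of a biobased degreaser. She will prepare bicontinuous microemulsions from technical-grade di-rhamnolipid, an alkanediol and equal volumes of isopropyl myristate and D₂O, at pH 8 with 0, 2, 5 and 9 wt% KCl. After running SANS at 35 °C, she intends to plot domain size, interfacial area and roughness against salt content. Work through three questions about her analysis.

Such microemulsions give unusually low roughness t and an area S/V high for their domain size, even from good Porod fits.

**1. What should her map show?**

It should show the period d and correlation length ξ from Teubner–Strey peak fits. The domain size is d/2. The salt-free sample needs a multiple-scattering correction, or its ξ will be too low.

**2. How should she treat the tails?**

Without salt, a broad shoulder replaces the Porod region, so she withholds t and S/V. Salted samples keep only traces of it at the highest q. For those, she fits Kq⁻⁴exp(−q²t²) after background subtraction and calculates S/V = πφ(1−φ)K/Q, using the invariant Q and oil fraction φ = 0.5. She compares this with 14φ(1−φ)/d, looking for an excess beyond fit and background uncertainty, and labels t and S/V apparent.

**3. Is that sure to give the right answer?**

She can rely on the peak for structural trends. The comparison exposes a discrepancy, and the labels are a first response that prevents overinterpretation, but neither recovers the true film values. She should therefore argue the brine effect from d and ξ.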